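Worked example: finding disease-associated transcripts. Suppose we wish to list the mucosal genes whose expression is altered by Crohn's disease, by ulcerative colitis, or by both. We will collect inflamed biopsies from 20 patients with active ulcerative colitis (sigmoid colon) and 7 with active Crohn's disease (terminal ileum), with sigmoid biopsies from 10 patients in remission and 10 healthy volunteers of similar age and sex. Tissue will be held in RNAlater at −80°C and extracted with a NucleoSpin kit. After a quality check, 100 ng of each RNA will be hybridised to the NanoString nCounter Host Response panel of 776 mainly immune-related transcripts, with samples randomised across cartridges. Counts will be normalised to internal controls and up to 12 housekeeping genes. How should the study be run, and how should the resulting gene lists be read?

Let's write the biopsy site under each group. Active ulcerative colitis, remission and healthy are all sigmoid colon, while active Crohn's is terminal ileum. Whenever we compare Crohn's with another group, we also compare small intestine with large intestine.

Could that difference be small enough to ignore on an immune panel? It would have to fall well below the roughly twofold changes we hope to call. But healthy ileum has Paneth cells, Peyer's patches and its own lymphocyte and chemokine profile, and transcripts such as CCL25 and DEFA5 differ from sigmoid by orders of magnitude. Even if the most extreme markers are absent from our panel, the different cell mixture should shift many immune genes as much as disease does. We would get false Crohn's hits, and lose real ones where inflammation raises a low ileal baseline towards the colonic level.

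Randomising cartridges and normalising to housekeeping genes won't remove these gene-specific differences. Nor can we adjust for site in a model, because every ileal sample is an active Crohn's sample.

So we should add terminal ileal biopsies from the healthy volunteers, ideally at the same colonoscopy, and from Crohn's patients in remission if we want that comparison. We then compare each disease with healthy tissue from its own site, and compare those changes to find shared responses. Even then, a difference could reflect how each site responds to inflammation, so claims of disease specificity need Crohn's colitis sampled in the sigmoid. If we run the study as written, the ulcerative colitis list is interpretable as changes associated with active disease, including general inflammation. The Crohn's list means only inflamed ileum versus sigmoid colon, the overlap gives tentative shared inflammatory genes, and we cannot call any gene specific to either disease.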